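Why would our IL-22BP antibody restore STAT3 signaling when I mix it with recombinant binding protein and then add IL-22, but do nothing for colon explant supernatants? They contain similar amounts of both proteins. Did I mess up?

Probably not. My best bet is order of addition. In your recombinant test, the antibody reaches free IL-22BP first, whereas in the supernatant IL-22 is already bound. That complex is very tight and dissociates slowly, so an antibody that blocks the binding site can prevent capture without releasing captured cytokine.

To check, preincubate recombinant IL-22 and IL-22BP for an hour or two before adding antibody, and compare this with your original order at matching concentrations. Give the antibody 1, 4 and 24 hours at 37°C, including an isotype control and IL-22 incubated alone, then read pSTAT3 after 15 to 30 minutes on cells. If rescue is strong only when antibody goes first, you have your likely explanation.

In the same experiment, spike a dose range of IL-22 into supernatant pretreated with antibody or isotype, and into plain medium. If even IL-22 in excess of the binding protein signals poorly, suspect proteases or something suppressing your responder cells. Try diluting the supernatant, exchanging its buffer or collecting earlier.

If excess IL-22 works but the antibody does not improve the response to lower doses, it may recognize native IL-22BP poorly, because of glycosylation or, in human tissue, isoform differences. Check by immunoprecipitation, and try tenfold more antibody or another clone. If the spike behaves normally, the endogenous IL-22 may be too scarce or inactive. ELISAs can count bound or damaged cytokine, so see how yours reads the preformed complex.

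For the next explants, add antibody from the start of culture, around 10 µg/ml initially, so that it meets IL-22BP as it is secreted. Use paired isotype wells, and include IL-22 neutralization to show that any gain is specific, since explants release other STAT3 activators such as IL-6. If the supernatants remain too weak, measure epithelial pSTAT3 or REG3 transcripts in the tissue itself. Avoid depleting IL-22BP from your existing supernatants as a workaround, because bound IL-22 can leave with it.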